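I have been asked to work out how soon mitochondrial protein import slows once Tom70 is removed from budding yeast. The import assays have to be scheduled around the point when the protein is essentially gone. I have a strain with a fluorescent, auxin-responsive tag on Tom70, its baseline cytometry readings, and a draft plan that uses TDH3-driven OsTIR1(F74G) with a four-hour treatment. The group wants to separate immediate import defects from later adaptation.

My schedule depends on receptor level, so I will switch to the moderate ADH1 promoter. It supplies enough receptor, while TDH3 can deplete my untreated control and leave more target after auxin, shrinking the import difference from both sides. That penalty is target-dependent, so I will compare the two on Tom70. With ADH1, fairly abundant membrane proteins can fall about 90% in 30 minutes and over 95% in 60. Waiting four hours could let adaptation begin, so I will confirm depletion by fluorescence and aim to assay within the first hour.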